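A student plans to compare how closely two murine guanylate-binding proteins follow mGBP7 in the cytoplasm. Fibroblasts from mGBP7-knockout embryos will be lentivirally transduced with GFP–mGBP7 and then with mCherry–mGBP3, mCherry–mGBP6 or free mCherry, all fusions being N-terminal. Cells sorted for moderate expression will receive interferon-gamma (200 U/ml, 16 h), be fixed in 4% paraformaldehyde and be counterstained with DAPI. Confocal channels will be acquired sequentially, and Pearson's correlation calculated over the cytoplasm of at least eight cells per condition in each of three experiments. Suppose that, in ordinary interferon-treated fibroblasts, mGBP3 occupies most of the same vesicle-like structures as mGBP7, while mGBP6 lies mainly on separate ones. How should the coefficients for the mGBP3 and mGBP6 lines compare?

The mGBP3 line should give a clearly higher Pearson's coefficient than the mGBP6 line.

The coefficient measures how closely the two intensities rise and fall together across pixels. Where mGBP3 shares vesicles with mGBP7, bright red and bright green pixels coincide, giving a strong positive correlation. With mGBP6, the bright spots mostly fall in different places, so the value should be lower, probably nearer that of free mCherry. It need not reach zero, because diffuse cytosolic protein contributes to both channels.

Could the tags themselves pull the proteins apart? That would require them to override the proteins' own targeting, which is unlikely for these small, largely inert fluorescent domains at moderate expression. N-terminal fusion also leaves the C-terminal regions involved in membrane association free. Moreover, both lines carry the same GFP–mGBP7 and the same red tag in the same position, so any general mismatch between GFP and mCherry is shared and should not reverse the ranking. The coefficients should show that mGBP3 follows mGBP7 more closely.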